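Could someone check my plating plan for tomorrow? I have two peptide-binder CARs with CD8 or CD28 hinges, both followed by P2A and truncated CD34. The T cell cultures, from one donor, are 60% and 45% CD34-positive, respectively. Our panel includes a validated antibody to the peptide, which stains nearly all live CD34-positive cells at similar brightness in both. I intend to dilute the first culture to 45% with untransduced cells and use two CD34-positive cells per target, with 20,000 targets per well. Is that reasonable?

Yes, go ahead. Matching on CD34 misleads when a construct makes the marker but little CAR, which can go unnoticed if the marker is all you can stain. That is when an anti-CD3ζ western is needed first. Your peptide antibody already detects the receptor itself on live cells, and shows similar surface levels on the CD34-positive cells of both cultures. CD34 is therefore a sound count of your effectors, and you don't need a blot.

Mix three parts of the 60% culture with one part untransduced cells from the same donor to get 45%. Each well needs 40,000 CD34-positive cells for 20,000 targets, so plate 40,000 / 0.45, or about 89,000 total T cells, from either preparation. Both arms will then have the same number of CAR-bearing cells and the same overall density.

Include targets alone and targets with about 89,000 untransduced cells to measure background. A difference that holds across replicates and further donors can reasonably be attributed to the hinge designs.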